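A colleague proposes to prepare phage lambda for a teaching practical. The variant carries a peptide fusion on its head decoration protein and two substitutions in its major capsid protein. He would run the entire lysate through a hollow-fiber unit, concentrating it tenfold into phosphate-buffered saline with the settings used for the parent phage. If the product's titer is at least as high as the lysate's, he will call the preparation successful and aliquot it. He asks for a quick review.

The acceptance rule needs changing. After tenfold concentration, an unchanged titer means that nine tenths of the infectious phage is gone.

There is also reason to question the borrowed settings. In phage T4, mutants without the head proteins gp24 and Hoc lose more infectivity than other tested variants during hollow-fiber concentration into this buffer. That does not establish how lambda behaves, but if these capsid changes have a similar effect, he could spend his whole lysate and leave the class short. He should first do the following.

1. Divide a little variant lysate and a little wild-type parent lysate into four portions each.
2. Leave one alone, and dilute one at least 100-fold into the final buffer. These show what time and buffer do without any equipment.
3. Run the third through the fibers with the planned pressure, flow and number of pump passes. Centrifuge the fourth, filter it at 0.22 µm and run it on a size-exclusion column. Keep time and temperature alike throughout.
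4. Plate replicate plaque assays of all inputs and outputs that day. Include a cartridge rinse and the permeate, which is the liquid that passed through the membrane.
5. Calculate recovery as (output titer × output volume)/(input titer × input volume), and set the variant's values beside the parent's. This comparison should replace his titer rule.

If the undisturbed portion falls, he should shorten or cool the work. If the diluted portion falls beyond its dilution, he should test another buffer, such as the magnesium-containing SM buffer customary for lambda. Substantial phage in the permeate requires an intact or tighter membrane, and substantial phage in the rinse requires a recovery flush. Any other loss confined to the fibers makes slower flow the first thing to try. Loss on both devices, with none in buffer, should prompt a search for clumps or sticking to surfaces.

The column dilutes the sample and must earn its place by returning more phage. He should keep the hollow-fiber unit if recovery is repeatedly good, and otherwise prepare the class stock by the route that recovers most.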